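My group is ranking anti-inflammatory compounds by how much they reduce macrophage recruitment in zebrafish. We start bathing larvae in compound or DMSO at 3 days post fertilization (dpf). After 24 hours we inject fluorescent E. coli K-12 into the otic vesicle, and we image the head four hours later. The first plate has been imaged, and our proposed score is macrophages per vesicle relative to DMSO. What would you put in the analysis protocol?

Your pretreatment moves injection to 4 dpf, which affects where you should count. With Mycobacterium marinum, macrophages at that age enter the vesicle less readily and cluster around it. If your DMSO controls have few cells inside, an effective compound could appear inactive.

That evidence is qualitative and concerns another microbe, so first film some E. coli-injected controls between one and five hours after injection. If cells gather outside, use this protocol:

1. Profile macrophage density outward from the wall in DMSO larvae given bacteria or a mock injection. Define a surrounding zone ending where the profiles meet, and freeze it before ranking compounds.
2. Score each larva as vesicle cells plus zone cells, retaining both counts.
3. Include mock injections for every treatment, and subtract their mean score from the matching infected mean.
4. Divide each compound's net score by the DMSO net score. Confirm that the ranking tolerates slightly different zone widths.

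For a vesicle-only screen, start dosing a day earlier and inject at 3 dpf, after confirming that E. coli draws cells inside at that age.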